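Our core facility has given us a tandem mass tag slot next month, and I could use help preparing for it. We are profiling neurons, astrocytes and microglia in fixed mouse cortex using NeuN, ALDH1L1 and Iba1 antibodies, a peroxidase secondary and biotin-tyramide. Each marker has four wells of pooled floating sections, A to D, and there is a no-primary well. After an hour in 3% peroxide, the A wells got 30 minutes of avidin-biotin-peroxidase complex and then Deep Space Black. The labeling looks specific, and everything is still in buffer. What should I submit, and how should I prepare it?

Submit all thirteen wells, including the three A wells.

Many people would send only B to D, assuming that avidin has occupied the biotin in A or that the precipitate will trap protein. With the lysis below, sections stained as yours were give broadly the same protein profile as unstained ones. The biotin is covalently bound, and hot detergent probably strips the avidin from it. Because standard error is proportional to 1/√n, omitting A would add about 15% to your standard errors and about 30% to the width of pairwise 95% intervals. You also stained one well for every marker, so staining is not confounded with cell type.

1. Finish taking pictures with the A sections in buffer, and collect them afterward. Do not mount them permanently.
2. Transfer each well to a separate tube and sonicate in 50 mM triethylammonium bicarbonate containing 4% SDS and 1% deoxycholate.
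3. Heat at 99 °C for one hour. Do not soften this step, as it is unknown whether stained tissue performs as well after milder extraction.
4. Centrifuge, measure protein and match the inputs. Reduce and alkylate them.
5. Dilute to 2% SDS and add streptavidin beads. After binding, wash and digest directly on the beads.
6. Ask the core for one randomized channel per well, and flag the A wells on the sample sheet. List the source animals too, since wells from one mouse are technical replicates.

When the data return, examine total signal before anyone normalizes it. Next, check that each A well sits with its own B, C and D in principal component analysis and a clustered heatmap. Finally, compare log ratios such as A/B with those such as C/B. Keep A unless it shifts consistently beyond the unstained scatter, in which case you can fit staining as a covariate or remove it.

The supporting evidence is modest and cannot rule out small changes in particular proteins. For any hit you plan to build on, check that B to D alone point the same way.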